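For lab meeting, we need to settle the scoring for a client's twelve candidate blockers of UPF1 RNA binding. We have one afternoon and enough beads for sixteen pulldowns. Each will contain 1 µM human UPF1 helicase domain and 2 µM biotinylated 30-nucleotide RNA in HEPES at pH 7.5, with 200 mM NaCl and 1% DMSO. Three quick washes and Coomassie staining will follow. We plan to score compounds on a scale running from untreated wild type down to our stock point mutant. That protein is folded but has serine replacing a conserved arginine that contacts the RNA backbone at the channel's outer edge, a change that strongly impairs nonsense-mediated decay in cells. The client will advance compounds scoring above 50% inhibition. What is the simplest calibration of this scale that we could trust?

What must the bottom of the scale represent? If the client is to read 50% as half the binding lost, it must be the signal left when no UPF1 is retained through RNA.

Does the mutant supply that? It is folded, so I have little reason to suspect aggregation. However, UPF1 grips RNA through many backbone contacts, and losing one at the channel's edge may leave substantial binding. Doesn't the cellular defect settle it? No, because decay also requires ATP hydrolysis, translocation and partner interactions, and can fail while RNA binding persists.

Would these conditions expose a modest loss of affinity? The 200 mM salt and washes might, but micromolar protein and RNA favor occupancy, and quick washes may preserve weakened complexes. The mutant could therefore give a strong band, though some labs see this with such mutants and others do not.

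How much would that matter? If it retained 60% of wild-type binding, a compound leaving 75% would score (100 − 75)/(100 − 60) = 62.5% inhibition, advancing despite removing only a quarter of the binding. If it bound like wild type, there would be no scale at all.

What could I use instead? Wild type on beads without RNA measures nonspecific sticking and wash carryover directly, with no assumption about the mutation. Does it fit? Twelve compounds, two untreated controls and two no-RNA controls make 12 + 2 + 2 = 16 pulldowns.

I would therefore drop the mutant and use that layout, with 1% DMSO throughout. Percent inhibition is 100 times the difference between the mean untreated band and the compound band, divided by the difference between the mean untreated and mean no-RNA bands. I expect a clear untreated band over a faint background, and I am confident in this calibration, though less so in single measurements near 50%. Score the compounds only if the gap between the two control pairs is much larger than the disagreement within them.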